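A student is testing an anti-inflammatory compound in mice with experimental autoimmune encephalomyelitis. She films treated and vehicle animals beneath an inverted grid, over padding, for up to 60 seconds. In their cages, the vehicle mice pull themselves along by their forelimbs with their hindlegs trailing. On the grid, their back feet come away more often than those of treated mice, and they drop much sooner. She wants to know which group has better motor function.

**What would a hasty conclusion get wrong?**

Crediting the vehicle mice with agility for hanging by their forelimbs would reverse the ranking.

**When would that credit be deserved?**

It can apply when mice are strong but differ in coordination. Capable climbers often release their hindpaws, while ataxic animals stay attached and pause briefly, yet both may hang equally long.

**How should she proceed here?**

Trailing legs indicate severe weakness or paralysis, so dangling reflects impairment. She should compare latency to fall as usual, scored blind. Her observations favour the treated group.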